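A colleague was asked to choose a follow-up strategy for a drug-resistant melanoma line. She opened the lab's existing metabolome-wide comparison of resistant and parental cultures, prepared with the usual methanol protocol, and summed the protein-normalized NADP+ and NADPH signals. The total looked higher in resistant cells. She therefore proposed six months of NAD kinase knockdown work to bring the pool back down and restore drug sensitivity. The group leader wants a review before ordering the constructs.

Hold the order until the larger pool is confirmed in fresh cultures with an assay that preserves both cofactors. The project assumes an increase, yet general profiling can make a decrease look like one. The likely reason is that different cell states yield extracts with different cofactor losses and ion suppression, which protein normalization leaves untouched. How often this reverses a result is unknown, but checking costs far less than six months.

She should first look for conflicting changes in NADP precursors and pentose phosphate intermediates. Whatever she finds, she should harvest five new cultures per line straight into cold acetonitrile:methanol:water, 40:40:20, with 0.1 M formic acid. Three minutes on ice should be followed by neutralization (9 µL of 15% ammonium bicarbonate per 100 µL), a cold spin and same-day targeted LC-MS. Each form needs its own fresh curve and its own extraction spike in both lines, with recovery calculated as (spiked − unspiked) / amount added.

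Base the decision on combined moles per unit protein. If resistant cells are higher by much more than any recovery difference, proceed. If they are lower or indistinguishable, the proposal needs a new rationale.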